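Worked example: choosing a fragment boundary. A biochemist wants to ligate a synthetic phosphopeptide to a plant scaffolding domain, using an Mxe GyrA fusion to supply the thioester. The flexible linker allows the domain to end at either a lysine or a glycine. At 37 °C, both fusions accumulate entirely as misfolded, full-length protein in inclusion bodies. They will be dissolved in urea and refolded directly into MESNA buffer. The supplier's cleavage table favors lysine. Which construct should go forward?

Take the lysine construct. Glycine is a useful default when the intein folds inside the cell, where Lys, Arg and Gln junctions can lose up to about half their material to hydrolysis. Here the intein stays inactive in inclusion bodies and first folds with thiol already present, so there is no loss before harvest for glycine to prevent. The table is therefore a reasonable guide. Refold, thiolyze and ligate as usual. Since junction preferences vary between laboratories, confirm release on a gel and the thioester by mass (+124 Da) before scaling up.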